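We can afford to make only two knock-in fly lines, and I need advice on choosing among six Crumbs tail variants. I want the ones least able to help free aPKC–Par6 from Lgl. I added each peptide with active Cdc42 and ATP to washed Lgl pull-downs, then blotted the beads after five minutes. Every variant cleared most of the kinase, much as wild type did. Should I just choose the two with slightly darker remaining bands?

Hold off on the flies, because those bands probably say little about Crumbs. Washed complexes behave as mostly nucleotide-free, and ATP alone removes most of the kinase within minutes. Crumbs and Cdc42 appear to speed ADP departure, a step your assay skips.

Restore it by incubating the beads in 10 µM ADP, 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. Try 10–15 minutes without washing the ADP out. Verify these conditions first: ATP alone should now release little, while wild-type regulators should restore release.

At 16 °C, take time zero and add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, followed immediately by 100 µM ATP. Sample at 2.5, 5, 10 and 15 minutes. Normalize kinase to Lgl and to time zero, then rank the early slopes against wild-type and no-peptide controls.

If the variants still tie, lower the peptide concentration, since it may be saturating. Ranking variants this way is untested, so require the same order from independent preparations before choosing your two slowest.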